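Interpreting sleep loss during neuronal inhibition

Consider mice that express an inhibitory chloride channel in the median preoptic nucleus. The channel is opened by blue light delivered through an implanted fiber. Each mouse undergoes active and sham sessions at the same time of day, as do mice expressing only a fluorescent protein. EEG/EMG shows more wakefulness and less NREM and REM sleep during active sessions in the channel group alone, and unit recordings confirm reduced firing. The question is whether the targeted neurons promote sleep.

The usual approach compares each animal with inhibition on and off, and its weakness is that the trigger may alter sleep by itself. This matters when the chloride channel is GluCl and the trigger is ivermectin. An intraperitoneal dose of 10 mg/kg can increase waking at the expense of NREM and REM sleep in mice lacking a functional channel. Such experiments need a dose validated in β-only controls, with 5 mg/kg as a provisional starting point.

Here, however, light opens the channel. No ivermectin is involved, so its dose limits have no bearing on the result and no drug-only group is needed. The fluorescent-protein mice already provide the standard check for heating and visible light.

The ordinary analysis therefore applies. Calculate active minus sham time in each state for every mouse, compare those changes between groups, and report the differences with confidence intervals. A reliably greater sleep loss in the channel group, together with the reduced firing, supports the conclusion that these neurons promote sleep at the time of day tested.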